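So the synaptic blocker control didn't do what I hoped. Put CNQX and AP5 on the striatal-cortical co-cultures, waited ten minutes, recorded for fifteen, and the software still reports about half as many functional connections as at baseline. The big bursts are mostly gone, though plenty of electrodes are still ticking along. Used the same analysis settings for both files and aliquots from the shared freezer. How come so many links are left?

Most are probably chance correlations. Neurons can keep firing without fast glutamate transmission, and a fixed threshold can pass unconnected pairs. Jitter each spike by up to 20 ms and rerun with identical settings. If similar numbers survive, test each pair against its own jittered data, with false discovery correction.

Then inspect the remaining cross-correlograms. Razor-sharp peaks near zero suggest shared noise or one neuron on two electrodes, so remove common noise and duplicates. Delayed troughs suggest real inhibition, since striatal neurons are mostly GABAergic. Adding 10 µM gabazine should remove those.

Losing the bursts suggests the drugs worked, but if delayed peaks or small bursts persist, try fresh 20 µM CNQX and 50 µM D-AP5. Finish with 1 µM TTX, since anything still detected is noise.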